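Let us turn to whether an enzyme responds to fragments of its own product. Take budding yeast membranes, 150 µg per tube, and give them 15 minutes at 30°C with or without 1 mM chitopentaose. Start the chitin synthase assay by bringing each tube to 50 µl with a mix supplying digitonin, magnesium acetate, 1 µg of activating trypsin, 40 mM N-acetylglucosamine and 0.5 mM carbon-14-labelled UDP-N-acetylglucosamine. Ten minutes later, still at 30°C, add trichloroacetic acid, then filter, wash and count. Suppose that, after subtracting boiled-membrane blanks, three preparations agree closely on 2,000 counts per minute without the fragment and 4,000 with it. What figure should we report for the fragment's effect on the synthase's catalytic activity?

Much of the chitin synthase in yeast membranes is latent until limited proteolysis activates it. Digitonin improves access to the enzyme, which then transfers labelled sugar from UDP-N-acetylglucosamine into insoluble chitin. The filter retains this polymer while unused substrate washes through, so the net counts measure the chitin made in ten minutes.

Since trypsin remains present throughout, we might wonder whether the fragment simply protects the synthase from overdigestion. For that to double the counts, the control tubes would have to lose half their potential output. With steady exponential decay, this would mean roughly 80% of the enzyme being destroyed by the end of the assay, and the fragment preventing virtually all of that loss. Yet we are using just one part trypsin to 150 parts membrane protein, a mild activating treatment, and the digestion is brief because the preincubation contains no trypsin. Chitopentaose is not a trypsin inhibitor, and both sets of tubes already contain substrate and abundant N-acetylglucosamine to provide any general stabilisation by ligands. Protection is therefore an unlikely explanation for an effect this large.

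We can take the ratio directly. The blanks have been subtracted and three preparations agree, so 4,000 divided by 2,000 gives our figure. We report that 1 mM chitopentaose stimulates chitin synthase activity about twofold, an increase of 100%, in trypsin-activated membranes at 0.5 mM substrate and 40 mM N-acetylglucosamine.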